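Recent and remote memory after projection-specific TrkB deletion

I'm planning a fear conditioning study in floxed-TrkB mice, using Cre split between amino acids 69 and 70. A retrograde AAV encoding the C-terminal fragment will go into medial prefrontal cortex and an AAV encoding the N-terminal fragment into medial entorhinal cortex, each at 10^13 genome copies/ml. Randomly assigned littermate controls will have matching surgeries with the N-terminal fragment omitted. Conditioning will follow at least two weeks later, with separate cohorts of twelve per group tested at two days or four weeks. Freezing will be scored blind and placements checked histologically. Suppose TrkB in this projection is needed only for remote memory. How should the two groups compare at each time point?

I'll start with where functional Cre can form. The C-terminal fragment reaches neurons projecting to prefrontal cortex, while the N-terminal fragment is made around the entorhinal injection. Provided the constructs carry the usual elements for rejoining the halves, TrkB should be deleted in entorhinal neurons that project to prefrontal cortex.

Could either half work alone? The first 69 residues contain no catalytic site, so I can dismiss that fragment. The C-terminal piece deserves more thought, because it contains the catalytic domain and will be present in many prefrontal inputs in both groups. However, it lacks N-terminal helices that help Cre grip loxP and assemble a productive complex. To erase the group difference, it would have to delete both alleles in a substantial share of control projection neurons. Occasional recombination at this titre is conceivable, but leakage on that scale seems unlikely, and injecting that virus alone into a Cre reporter mouse would check it.

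I also wonder whether two weeks allows enough time for retrograde expression, recombination and loss of existing TrkB. Depletion may still be developing at conditioning, but it should be well established over most of the four-week consolidation period. That is unlikely to remove the remote effect, although I'd confirm depletion at the early time point before using normal recent memory as evidence that TrkB is dispensable then.

On the stated assumption, I expect the groups to freeze similarly at two days, and the mice receiving both fragments to freeze less than controls at four weeks. The deficit will probably be partial, since not every projection neuron will receive both viruses. Separate cohorts prevent the early test from affecting the late one, and the group-by-delay interaction is the comparison I'd use to establish a selective remote deficit.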